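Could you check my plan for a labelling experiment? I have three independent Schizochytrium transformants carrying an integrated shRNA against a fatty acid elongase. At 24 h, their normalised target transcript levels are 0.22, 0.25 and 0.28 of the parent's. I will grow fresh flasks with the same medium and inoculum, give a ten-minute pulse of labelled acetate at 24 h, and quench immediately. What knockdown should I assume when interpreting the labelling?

Use the value you measured, which averages 75%.

An early reading becomes misleading in Schizochytrium when it stands in for a much older culture. Silencing tends to decline over the following days even with an apparently steady promoter, perhaps for want of an RNA-dependent RNA polymerase. For a 96 h endpoint, you would provisionally deduct about 20 points, roughly what adding that enzyme restores. Your cells are quenched at 24 h, the age at which you measured them, so there is no interval to correct for. A deduction would only understate your knockdown.

Go ahead in the ordinary way. Calculate one minus the transcript ratio for each line, giving 78%, 75% and 72%, and report the mean with its standard deviation of 3 points. Grow the parent alongside the three lines, and pulse and quench them all identically. Compare each line's labelling with the parent's. If convenient, save a pellet just before the pulse to confirm that the new flasks behave like the old ones. Describe the result as transcript knockdown, since enzyme activity need not fall in exact proportion.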